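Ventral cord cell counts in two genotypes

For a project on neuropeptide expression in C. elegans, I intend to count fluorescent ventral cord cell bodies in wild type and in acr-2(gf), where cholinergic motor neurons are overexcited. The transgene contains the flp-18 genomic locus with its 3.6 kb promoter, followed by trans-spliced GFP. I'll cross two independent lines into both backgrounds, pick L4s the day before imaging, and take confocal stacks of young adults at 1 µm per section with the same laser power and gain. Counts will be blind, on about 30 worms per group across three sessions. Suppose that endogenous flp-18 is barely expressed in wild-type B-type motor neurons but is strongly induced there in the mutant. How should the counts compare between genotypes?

The transgene carries the flp-18 promoter and genomic locus, and trans-splicing yields free GFP from the same primary transcript, so cell body fluorescence should follow transcription of the gene. B-type neurons that are too dim to score in wild type should therefore become visible in the mutant.

Could overexcited neurons simply accumulate more of any GFP transgene? To reverse the prediction, a general effect would have to suppress GFP enough to cancel a strong induction, and nothing here suggests that. A general increase would push in the same direction, and modest brightening of a nearly silent reporter would add few cells. Since the endogenous gene is itself induced, the extra cells would reflect real expression. Two independent lines, fixed settings and blind counts of 30 worms should resolve the difference despite variation between animals.

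Expect clearly more fluorescent ventral cord cell bodies in acr-2(gf) than in wild type, in both lines. The additional cells should be DB and VB neurons, of which there are 18 in total, although not all will be scored in every worm.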